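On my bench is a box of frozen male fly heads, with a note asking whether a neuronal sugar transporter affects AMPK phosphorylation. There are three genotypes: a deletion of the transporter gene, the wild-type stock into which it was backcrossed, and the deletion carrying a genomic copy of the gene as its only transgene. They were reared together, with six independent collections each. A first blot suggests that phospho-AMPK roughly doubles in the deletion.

A doubling in fly heads would worry me if it came from Gal4-driven RNAi. Expressing a hairpin in neurons can produce a rise that large even without a target, and then the proper baseline is a driven non-targeting hairpin. Here the gene has been deleted, and the only transgene is a genomic copy. None of these flies expresses an RNAi hairpin, so that control would have nothing to account for. The matched wild type is the right reference.

I will run all three genotypes on each gel and probe for phospho-AMPK, total AMPK and tubulin, keeping exposures in the linear range. Each independent collection counts as one replicate. I will calculate phospho-AMPK over total AMPK, divide the deletion's value by the wild type's, and test that contrast with a confidence interval.

If the rise holds and the genomic copy brings it back toward wild type, I will report that losing the transporter increases AMPK phosphorylation in heads. I can start the lysates today.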